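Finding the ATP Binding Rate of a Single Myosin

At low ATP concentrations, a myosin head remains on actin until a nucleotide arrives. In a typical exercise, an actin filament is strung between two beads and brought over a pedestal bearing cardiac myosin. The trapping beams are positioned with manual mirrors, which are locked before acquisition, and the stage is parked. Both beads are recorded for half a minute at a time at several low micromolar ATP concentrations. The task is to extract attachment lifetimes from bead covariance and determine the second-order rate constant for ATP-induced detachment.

The locked mirrors and parked stage mean that nothing in this instrument responds when myosin pulls. Ordinary covariance detection is therefore appropriate, with every detected attachment counted separately.

An extra step belongs to experiments run under isometric feedback. There, covariance can climb briefly while the head remains bound, dividing one lifetime into several. The analyst must first bridge any gap that is shorter than two windows and shows no return of motor-bead force to baseline. Passive traps lack the feedback associated with that artifact. Their bound forces also often lie close to the baseline noise, so the same rule could link independent attachments.

Proceed as follows.

1. Compute the covariance of the bead positions, mean(x₁x₂) − mean(x₁)mean(x₂), in a sliding window. Try widths of 8 to 15 ms and keep the narrowest that resolves two populations.
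2. Fit a pair of Gaussians to the covariance histogram of each recording. The lower peak represents the bound state.
3. Accept an event when the signal leaves the upper mean, reaches the lower mean and regains the upper one.
4. Place its start and finish at the crossings of the threshold that minimizes overlap between the peaks.
5. Remove events shorter than the dead time, which equals two window widths. A 15 ms window gives a dead time of 30 ms.
6. Estimate the rate at each concentration. For a single exponential, k = 1/(mean retained lifetime − dead time). Omitting the subtraction would underestimate the rate.
7. Plot k against ATP concentration. In the range where waiting for ATP dominates the lifetime, the plot is linear and its slope is the desired constant.

Finish by viewing the event boundaries on the raw traces and confirming that the survival curves are roughly straight on a logarithmic axis. If the rate plot bends at the highest concentrations, ADP release is beginning to contribute, and the slope should be taken from the lower range.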